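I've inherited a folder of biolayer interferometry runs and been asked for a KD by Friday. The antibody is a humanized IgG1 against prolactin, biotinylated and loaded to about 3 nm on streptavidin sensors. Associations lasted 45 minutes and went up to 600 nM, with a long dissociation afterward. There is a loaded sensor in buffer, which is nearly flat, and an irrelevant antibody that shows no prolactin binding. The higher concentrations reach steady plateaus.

A buffer reference corrects for antibody loss only if the antibody leaves at the same rate with and without antigen. I need that to hold, because the antibody layer contributes much more signal than prolactin does.

When does it break down? Some antibodies come off protein A or Fc receptors faster once they bind antigen, and the extra loss can cancel ongoing binding to make a false plateau. With either surface, associations this long and concentrated would send me to an extended top-concentration run and a covalent comparison.

But this antibody is held through biotin on streptavidin. That attachment is effectively permanent over these runs and does not rely on an Fc-binding protein, so that route to loss is absent. I have no reason to add release controls or a loss term.

I'll align the baselines, subtract the loaded buffer sensor, and fit both phases globally to a 1:1 model. After checking the residuals and confirming that there is enough dissociation to define koff, I'll report KD = koff/kon with its uncertainty.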